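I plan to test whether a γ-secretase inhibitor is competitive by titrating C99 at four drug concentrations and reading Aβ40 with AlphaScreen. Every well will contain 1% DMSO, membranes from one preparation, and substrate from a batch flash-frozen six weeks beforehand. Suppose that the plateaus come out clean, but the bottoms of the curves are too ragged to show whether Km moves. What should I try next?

Most people would blame the solvent, but yours is the same in every well. I'd look at the long gap between making one component and using it. Purified material can keep rearranging or associating in the cold, while still passing a coarse test of quality. Respiratory syncytial virus is a good example: after a few days in the fridge, most of its fusion protein can have refolded, although an antibody that recognises both shapes still binds.

Your clean plateau would be as uninformative as that antibody. It is a peculiarity of frozen C99, especially beyond a week at −80°C, that saturating activity stays high while low-substrate readings scatter, lag or jump. Probably aggregates bridge donor and acceptor beads, adding proportionally most signal where Aβ is scarce. Those points determine Km, and since the direction of its error is unknown, you could either invent competition or miss it.

So repeat with C99 purified that day. Have the solubilised membranes preincubating at 37°C for two to three hours, and start all the curves together as soon as the substrate is eluted, neutralised and quantified. Read promptly. Then serially dilute some low-substrate reactions, with C99-matched standards, and confirm that the dilution-corrected concentrations agree. A straight synthetic standard curve won't reveal this artifact, and extra replicates won't remove it. If no dilution range passes, repeat with a new purification before fitting.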